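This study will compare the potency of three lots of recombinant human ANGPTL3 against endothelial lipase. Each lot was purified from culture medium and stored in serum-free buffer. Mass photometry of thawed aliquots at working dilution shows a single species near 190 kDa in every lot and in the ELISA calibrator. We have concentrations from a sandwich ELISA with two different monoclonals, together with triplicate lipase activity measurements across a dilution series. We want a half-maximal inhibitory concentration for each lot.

The existing ELISA concentrations will serve as the dose variable.

A two-epitope sandwich overstates inhibitory ANGPTL3 when a sample contains substantial monomer, because it detects monomers although inhibition requires trimers. That appears to be the position in human serum, where a verified assay using one monoclonal for both capture and detection is needed. Here, the lots and calibrator each contain a single species of trimer mass at working dilution. Total and trimeric concentrations are therefore effectively the same, and another immunoassay would add nothing useful.

The analysis will proceed as follows.

1. We will fit the ELISA standards with a four-parameter logistic curve and accept sample readings within the validated range. Dilution-corrected readings will be averaged to give each stock concentration.
2. We will divide ng/mL by 190 to obtain nM of intact trimer, then calculate the final concentration in each reaction.
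3. We will subtract the no-enzyme blank from each lipase rate and express the result as a percentage of the blank-corrected buffer control on the same plate. Only rates from the linear part of the reaction will be used.
4. We will fit remaining activity against log concentration for each lot with a four-parameter logistic model. We will inspect the residuals and check that the dilution series defines both plateaus.
5. We will report each half-maximal inhibitory concentration with its confidence interval. If slopes and plateaus are comparable, we will also report potency ratios against a reference lot chosen in advance.
6. We will treat triplicate wells as technical replicates and repeat the titrations on separate days before attributing a difference to the lots.

Enzyme amount, substrate concentration, temperature and preincubation time will be held constant, since each can shift apparent potency. The conclusions will describe these purified preparations under the stated reaction conditions.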